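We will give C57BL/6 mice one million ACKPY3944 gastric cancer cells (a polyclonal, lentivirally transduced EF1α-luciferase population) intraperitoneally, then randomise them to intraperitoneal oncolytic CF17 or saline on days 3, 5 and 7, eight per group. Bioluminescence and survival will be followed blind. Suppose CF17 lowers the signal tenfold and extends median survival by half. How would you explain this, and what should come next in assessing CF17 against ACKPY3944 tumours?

The tumours carry a luciferase transgene, so it is worth asking whether they respond to CF17 as the parental line would. To mislead, labelling would have to alter viral susceptibility or immune killing substantially. A single clone can differ by chance, but a polyclonal population averages over many insertion sites, and luciferase has no expected role in viral entry, replication or antiviral defence. It is a foreign antigen, but a fairly weak one in C57BL/6 mice, and both arms carry it. The label is therefore an unlikely source of an effect this large. Survival also provides a readout independent of light output, so the result cannot be put down to infection merely suppressing the reporter.

The straightforward explanation is that CF17 reduces peritoneal tumour burden and thereby prolongs life. Intraperitoneal dosing brings virus into direct contact with small, recently seeded deposits, where it can infect and lyse cells. In these immunocompetent mice, the resulting inflammation and antigen release may add immune killing, although this experiment does not separate the two contributions. A tenfold reduction amounts to a little over three tumour doublings, which fits a useful delay followed by regrowth. Randomisation and blinding support the conclusion, though eight mice per group leave the exact size of the survival gain imprecise.

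The next step is to repeat the study with treatment delayed until deposits are established, since dosing from day 3 tests early disease. Record tumour weight, ascites and tolerability, and measure virus in tumours and normal organs. Profile T cells in the tumours and peritoneal fluid, and use CD8 depletion to test whether they are needed for the benefit. If they are, combining CF17 with PD-1 or PD-L1 blockade is a sensible extension, with rechallenge of any long-term survivors to test for immune memory.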